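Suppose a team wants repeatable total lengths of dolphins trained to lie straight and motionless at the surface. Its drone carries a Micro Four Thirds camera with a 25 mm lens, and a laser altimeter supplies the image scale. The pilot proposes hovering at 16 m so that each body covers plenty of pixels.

**1. Will the closer view give the most repeatable lengths?**

No. Expect errors to scatter by around 2–3% at 16 m, against around 1% at 40–50 m, although the gain varies between set-ups.

**2. Why would a more distant view do better?**

Calculated length is proportional to measured height, so a given height error counts about three times as much at 16 m as at 50 m. Such errors probably produce the extra scatter.

**3. What should the pilot do?**

Climbing sacrifices little or no average accuracy, so the pilot should hover at about 45 m.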